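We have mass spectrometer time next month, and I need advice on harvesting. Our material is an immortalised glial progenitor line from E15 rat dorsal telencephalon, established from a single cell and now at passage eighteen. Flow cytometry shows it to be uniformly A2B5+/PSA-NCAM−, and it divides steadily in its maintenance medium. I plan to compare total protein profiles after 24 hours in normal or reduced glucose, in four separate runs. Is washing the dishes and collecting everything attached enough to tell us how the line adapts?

Bulk proteomic measurements come from peptides contributed by all the cells in a lysate, with the most plentiful cell type usually dominating. That causes trouble when A2B5+/PSA-NCAM− cells are taken straight from embryonic rat dorsal telencephalon, because most are postmitotic neurons that those markers cannot distinguish from progenitors. Fresh isolates are therefore passaged twice over about a week, on fibronectin/laminin in defined medium with bFGF, to leave the neurons behind.

Your line descends from one dividing cell. Postmitotic neurons from the original tissue could not have founded that clone or multiplied along with it, so this source of contamination is absent. Washing and harvesting is enough.

1. For each run, seed both conditions from one flask, at a density that will remain below confluence. Keep the runs within a narrow passage range.
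2. Change both sets of dishes to their test media together, matching supplements and osmolarity.
3. At 24 hours, record cell number, appearance and viability in spare wells, so that you can recognise extensive cell death.
4. Wash the harvest dishes three times with cold PBS to remove medium proteins. Lyse directly in a buffer accepted by your facility, and freeze at −80°C.
5. Once all runs are collected, measure protein, then reduce, alkylate and digest equal amounts with trypsin in one batch. Desalt the peptides.
6. Inject samples in random order, with blanks and a pooled quality control at intervals.
7. Identify proteins at a 1% false discovery rate, remove contaminants and sparsely measured entries, and normalise the log intensities.
8. Fit glucose condition with culture run as a blocking factor, and correct for multiple testing.

Present the findings as the response of this immortalised clone. Extending them to primary progenitors would take a separate experiment, beginning with a βIII-tubulin stain of the fresh isolate.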